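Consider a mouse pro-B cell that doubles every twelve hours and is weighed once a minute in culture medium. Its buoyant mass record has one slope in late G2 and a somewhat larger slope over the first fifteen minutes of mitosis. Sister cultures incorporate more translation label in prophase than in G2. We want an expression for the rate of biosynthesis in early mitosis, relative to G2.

Buoyant mass counts macromolecules and small solutes, but hardly any water. The normalised slope is therefore r = b + s, where b is net biosynthesis and s is solute gain accompanying mitotic swelling. Fifteen minutes of growth adds only about 1.5%, so another 0.3% raises r by a fifth. Increased translation does not imply s = 0.

Isolating b requires a second measurement with swelling verifiably blocked by EIPA. Provided G2 growth and prophase translation are unchanged, r(EIPA) ≈ b. With R = r(mitosis)/r(G2), the expression sought is approximately R(EIPA), and swelling contributes mean R(vehicle) − mean R(EIPA). If translation falls, the terms remain inseparable.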